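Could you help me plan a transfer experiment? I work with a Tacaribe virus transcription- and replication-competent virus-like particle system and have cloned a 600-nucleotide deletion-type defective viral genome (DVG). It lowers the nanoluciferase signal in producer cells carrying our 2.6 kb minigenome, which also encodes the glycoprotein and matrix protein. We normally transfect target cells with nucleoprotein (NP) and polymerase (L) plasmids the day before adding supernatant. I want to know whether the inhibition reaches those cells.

Make untransfected targets your primary readout. Extra NP and L brighten the signal but can largely hide inhibition, even when less minigenome has been packaged. The DVG probably competes for scarce replication proteins, and your usual transfection would relieve that shortage.

1. Titrate minigenome, NP, and L in the producers. Aim for a strong signal that clearly drops when you halve NP and L together.
2. Keep your long minigenome, since a DVG of this size may fail to inhibit a short one. Keep nanoluciferase too, because its brightness supplies the sensitivity you need.
3. Prepare producers with the DVG, without it, and without L. Collect supernatants at 72 hours.
4. Split each supernatant between targets given no plasmids and targets given NP and L. Read both 72 hours later.
5. Within each target set, divide the DVG signal by the no-DVG signal. A ratio below one in untransfected cells shows carryover. If the supplemented ratio is near one, the helpers are masking it.
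6. Confirm that the no-DVG signal in untransfected targets clearly exceeds the no-L background and falls when you dilute the supernatant. If it is too weak and you must rely on helpers, scale their doses to well area, titrate them, and repeat the dilution test before believing a negative result.
7. Measure minigenome and DVG RNA in released particles. A lower target signal could reflect reduced delivery, continued competition, or both. Separating these takes a further comparison with matched minigenome input.

The evidence for masking is narrow, and lower helper doses are untested. Amplification to a plateau or secondary spread could also conceal differences in input. Your paired target sets will show whether masking occurs under your conditions.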